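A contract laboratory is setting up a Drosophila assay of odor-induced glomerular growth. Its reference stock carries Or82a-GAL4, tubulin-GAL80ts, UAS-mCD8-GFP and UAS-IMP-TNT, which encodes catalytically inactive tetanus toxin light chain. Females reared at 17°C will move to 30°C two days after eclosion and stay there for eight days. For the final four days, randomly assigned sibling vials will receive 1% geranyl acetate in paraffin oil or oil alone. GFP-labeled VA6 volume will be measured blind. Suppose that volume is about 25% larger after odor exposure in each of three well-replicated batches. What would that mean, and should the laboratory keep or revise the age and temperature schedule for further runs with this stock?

Start with a newly emerged female. At 17°C, GAL80ts holds GAL4 in check, so her Or82a neurons make little GFP or toxin. Moving her to 30°C on day two releases that brake, and both proteins accumulate for four days before any odor arrives. Because this toxin cannot cleave synaptobrevin, her neurons should keep transmitting throughout. She therefore meets geranyl acetate on days six to ten with a working circuit that has never been silenced.

Her age deserves thought, because some glomeruli respond to experience mainly in the first couple of days of adulthood. Two cool days might slow her maturation, but four more at 30°C make it hard to regard her as newly emerged. A closed window would be a possible explanation if nothing grew. Here we are supposing repeated growth, and there is no reason every glomerulus must share the same timetable.

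Next she spends four days in the exposure vial. Heat, paraffin oil and transgene expression could each affect her brain, but her randomly assigned sisters experience all three. Warmth might influence the size of the response, yet the difference between vials still traces to odor. Only survivors are dissected, although selective death would have to be substantial and closely tied to VA6 size to create a 25% difference three times.

Finally, her glomerulus is outlined using membrane GFP. Brighter labeling can push an apparent boundary outward, but both groups have had eight days of induction, and VA6 is a compact structure with a definable edge. Blinding protects against generous tracing. What gets counted is the territory occupied by sensory terminals, so the measurement cannot tell us whether synapses were added.

Keep the age and temperature schedule. The result would mean, with good confidence, that geranyl acetate enlarges the labeled VA6 glomerulus in females exposed on days six to ten under these conditions, with transmission intact. It would not show that silencing extended a critical period, or that other glomeruli stay responsive this late.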